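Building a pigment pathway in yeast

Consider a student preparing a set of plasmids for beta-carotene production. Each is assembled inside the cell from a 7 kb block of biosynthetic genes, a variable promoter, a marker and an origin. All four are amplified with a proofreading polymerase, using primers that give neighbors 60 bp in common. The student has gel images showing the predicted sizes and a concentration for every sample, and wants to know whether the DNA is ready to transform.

Size and concentration cannot settle this question, because recombination depends on the last few dozen bases of each molecule. In long amplicons these may be incomplete, with no visible change in mobility. A plasmid can then form without the pathway and still confer growth.

Terminal sequence is tested by a second PCR. Each purified fragment is diluted and amplified with primers of about 20 nucleotides matching its two extremities. The original long primers are unsuitable because they regenerate the overlaps. A template-free reaction and, ideally, a finished plasmid serve as controls.

Failure of the fragment alone points to defective ends, whereas failure of the plasmid too points to the assay. Success establishes only that intact molecules are present. A failing fragment is prepared afresh with another polymerase, such as PrimeSTAR GXL, and retested. Slightly lower fidelity is acceptable, provided retained plasmids are sequenced. About 50 fmol of each fragment is then transformed.

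The benefit is not established for pathway plasmids, so the student should use junction PCR to measure the proportion of complete assemblies.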